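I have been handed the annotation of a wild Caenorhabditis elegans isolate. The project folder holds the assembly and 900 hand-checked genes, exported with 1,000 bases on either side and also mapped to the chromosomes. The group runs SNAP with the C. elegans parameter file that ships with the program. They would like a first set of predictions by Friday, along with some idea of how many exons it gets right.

The obvious move is to run SNAP over the assembly as configured and compare its calls with the checked genes. Is there any reason not to?

Those 1,000-base margins give me pause. When SNAP is trained on such an export, the margins supply its picture of intergenic DNA, and their length can matter as much as the number of genes. If I were training, I would try 250, 500 and 1,000 bases and choose on separate tuning genes, repeating that for any other finder.

But we are using the shipped parameters. The intergenic model is already fixed, and nothing in our export feeds into it. Three different exports would leave me with exactly the same chromosome predictions.

So I will run it once. I will score between each checked gene's start and stop codons, since calls elsewhere may be real genes, and count an exon only if both ends match. Friday's report will give correct exons as a fraction of reference exons and of predicted exons. The export can stay as it is.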